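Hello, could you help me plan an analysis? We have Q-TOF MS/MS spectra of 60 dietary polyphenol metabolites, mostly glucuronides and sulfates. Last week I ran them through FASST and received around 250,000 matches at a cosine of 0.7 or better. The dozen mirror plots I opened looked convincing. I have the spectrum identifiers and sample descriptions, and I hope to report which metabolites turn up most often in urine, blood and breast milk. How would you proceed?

I would put most of your effort into giving all 250,000 matches a new score from their raw spectra. The current values describe simplified spectra, from which contradictory peaks have probably been dropped. Counting them directly could greatly overstate occurrence, and twelve good plots cannot vouch for the rest.

Begin by resolving each identifier to its original scan. Anything unavailable stays out of the counts.

Next, align each complete peak list with your reference, allowing 0.02 Da and one partner per peak. Apply the same intensity scaling to both, then calculate cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²), with a for reference intensities and b for hit intensities. The top sum covers paired peaks. The bottom sums must cover every peak, or you will hide the disagreement again.

Retain scores over 0.7 supported by three or more ions, and refine those limits by viewing plots near the boundary. Some sulfates may give just two ions and will need manual review.

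Work out retention separately for each reference instead of applying a blanket discount. Be prepared to lose most hits, although there is little evidence for polyphenols and only your own figures will tell.

To gauge what remains uncertain, run your 60 spectra against established libraries with identical cutoffs, excluding putative annotations. Sort the results into identical compounds, equivalent ions such as water losses, isomers and different structures. Give the percentage of retained hits whose reference matches an isomer or different structure. It covers only known compounds, so present it as minimum ambiguity rather than a false discovery rate.

Finally, add the biofluid labels. Say whether you counted samples or spectra, plot the distribution before and after rescoring, and see whether Q-TOF datasets are favored. A metabolite without matches in milk may still be present. For your central claims, run samples and standards identically, looking for retention times within 0.1 minutes and, if available, collision cross sections within 2%.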